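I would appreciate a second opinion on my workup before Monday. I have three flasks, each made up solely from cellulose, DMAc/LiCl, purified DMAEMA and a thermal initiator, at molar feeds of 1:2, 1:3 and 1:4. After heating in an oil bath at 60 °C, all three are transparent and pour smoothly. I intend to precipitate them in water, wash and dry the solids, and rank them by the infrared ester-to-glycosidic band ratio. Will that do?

A rushed wash would leave monomer and free PDMAEMA in the solids and overstate grafting, so allow time for soaking. Otherwise, your plan is sound.

Direct precipitation goes badly wrong when a divinyl crosslinker such as MBA turns the monomer into insoluble microgel, which gets locked into the regenerated cellulose. Such mixtures need diluting, centrifuging and filtering beforehand. Your ingredients include no crosslinker, and the transparent solutions fit with that. The ungrafted polymer should consist of soluble chains, leaving a centrifuge nothing to collect.

Go ahead and pour each solution into a large excess of deionized water. Keep the pieces small and steep them at room temperature for around five days, replacing the water at two-day intervals. Dry them under vacuum until their weights are steady, then rank them by I(1724 cm⁻¹)/I(897 cm⁻¹), drawing the baselines consistently. Rewash one sample to confirm that its value has stopped falling. Present the values as a relative measure of retained polymer, since infrared alone cannot tell a bonded chain from a trapped one.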